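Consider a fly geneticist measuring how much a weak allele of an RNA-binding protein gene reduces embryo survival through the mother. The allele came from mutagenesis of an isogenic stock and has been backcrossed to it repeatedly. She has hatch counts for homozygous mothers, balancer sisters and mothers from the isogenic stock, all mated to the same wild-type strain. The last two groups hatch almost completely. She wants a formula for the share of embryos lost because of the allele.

An egg hatches only if it survives both its mother's background and her mutation. Let b be the probability of surviving the background, and m the probability that such a survivor also withstands the mutation. The expected hatch rates are:

h(control) = b(control)

h(mutant) = b(mutant) × m

Dividing gives:

h(mutant) / h(control) = m × b(mutant) / b(control)

The ratio therefore equals m only when the backgrounds are equally healthy. This can fail when an inbred parent carries recessive fertility defects, which balancer sisters mask and mutants inherit to an unknown degree. Hatching then cannot separate b from m, and one must stage timed embryos and compare them with and without the background arrests.

Here the parent and the sisters both hatch almost completely, and the mutant has been backcrossed to that healthy parent. Every b can reasonably be taken as close to one, so the ordinary estimate holds:

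Share lost = 1 − h(mutant) / h(control)

She should calculate this against each control, using replicate crosses for confidence intervals. No embryos need staging or excluding. A second allele would help rule out a tightly linked induced mutation.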